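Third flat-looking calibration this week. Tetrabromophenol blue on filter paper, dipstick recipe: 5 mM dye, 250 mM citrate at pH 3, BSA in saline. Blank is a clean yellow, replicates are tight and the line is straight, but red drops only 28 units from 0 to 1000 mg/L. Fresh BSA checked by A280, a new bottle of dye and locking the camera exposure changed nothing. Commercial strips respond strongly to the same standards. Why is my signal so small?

My best bet is that pH 3 is too acidic for this dye on filter paper, so try pH 4 first. Your checks and the commercial strips largely clear the standards, dye stock and camera.

- The dipstick pH gives a clean blank, but can keep even bound dye yellow. On paper, pH 4 can give two to three times the slope, though the best value may vary with your setup. Concentrated citrate can also flatten the response. Try pH 3, 4 and 5 at both 100 and 250 mM, applying the dye in ethanol after the buffer has dried. A greenish blank is acceptable if the slope improves.
- The paper may hold too little sample. Commercial pads are thick, so they take up more protein per area. Try blotting paper, or three additions with drying between them.
- The dye loading is less likely to be wrong, since 5 to 10 mM suits paper, but dye may precipitate as it dries. If the pads look speckled, compare 0.5, 1 and 5 mM.

Screen these with just 0 and 1000 mg/L, photographed at 15 minutes beside a commercial strip. A gain across the buffer grid points to chemistry, while a gain only with extra sample points to capacity. Then run a full triplicate curve on the winner to check linearity and detection limit. Also check that the blank's red value is below about 240, since even a locked exposure can clip yellow and flatten the curve.

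If nothing helps, use cut commercial pads or a liquid pyrogallol red assay. Urine can override a pH 4 pad and read falsely high, so it may need 500 mM citrate or a return to pH 3. Check with a pH 8 blank and spiked urine.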